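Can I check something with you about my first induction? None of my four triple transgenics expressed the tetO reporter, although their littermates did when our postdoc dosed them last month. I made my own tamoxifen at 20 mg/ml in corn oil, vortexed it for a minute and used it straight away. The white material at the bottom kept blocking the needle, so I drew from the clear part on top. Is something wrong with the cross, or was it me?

It was almost certainly the tamoxifen preparation, and it's a very common first-time slip. The white material was undissolved drug, so the clear oil you injected contained only a fraction of the dose. The littermates' response is good evidence that the cross is fine.

Make it again at 20 mg/ml, wrap the tube in foil, and shake or rotate it at 37°C for several hours or overnight. It's ready when you can hold it to the light and see no crystals. Keep it at 4°C for up to a week, then warm it and check again before use. Warm oil should pass through a 25 or 26 gauge needle, and a Luer-lock syringe stops the needle popping off.

Follow the postdoc's schedule and wait the same time before looking. A typical adult course is 75 to 100 mg/kg intraperitoneally daily for five days, or about 100 µl per dose for a 25 g mouse. If your four are still alive, you can redose them if your animal protocol allows, though the first attempt may have recombined a few cells, which matters for timed labeling.

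Should a fully dissolved batch also fail, check that their doxycycline status matches the littermates', repeat the genotyping, and ask the postdoc to watch an injection.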